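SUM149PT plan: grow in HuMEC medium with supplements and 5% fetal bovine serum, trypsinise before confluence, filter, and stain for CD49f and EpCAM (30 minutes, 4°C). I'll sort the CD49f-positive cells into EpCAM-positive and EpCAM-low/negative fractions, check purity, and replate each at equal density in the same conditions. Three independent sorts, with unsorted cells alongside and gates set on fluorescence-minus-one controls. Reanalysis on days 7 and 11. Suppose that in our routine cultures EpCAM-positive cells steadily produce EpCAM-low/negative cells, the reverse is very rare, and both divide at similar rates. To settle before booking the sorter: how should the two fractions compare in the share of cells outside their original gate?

Sorting resets the composition of each culture, after which cells divide and switch state at their usual rates. With similar division rates, neither type will substantially outgrow the other, so the share outside the original gate will mainly reflect conversion, on top of any impurity measured just after the sort.

Serum can influence differentiation, so could the 5% supplement distort the comparison? It would have to act differently after sorting than it does in the routine cultures where this one-way conversion already occurs. Both fractions go back into the same medium at equal density, so any serum effect is already part of those rates. It gives me no reason to expect a different direction or to change the medium.

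The EpCAM-positive fraction should therefore have a clearly larger share outside its original gate. It should accumulate EpCAM-low/negative cells by day 7, with more by day 11. The EpCAM-low/negative fraction should stay almost entirely within its gate, with EpCAM-positive cells remaining near the level seen in the purity check. Those few contaminants have no growth advantage and will themselves keep converting.

The exact percentages depend on the conversion rate, but the asymmetry should appear in all three sorts. I can book the sorter and compare each fraction with its own day 0 purity, using the unsorted cells as the reference for the usual mixture.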